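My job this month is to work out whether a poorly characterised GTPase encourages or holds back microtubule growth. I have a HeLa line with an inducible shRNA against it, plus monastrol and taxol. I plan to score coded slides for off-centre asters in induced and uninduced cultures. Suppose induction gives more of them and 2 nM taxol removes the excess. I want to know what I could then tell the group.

Above all, I must limit that result to involvement in spindle dynamics. It would be tempting to announce a brake, but depleting DRG1 does the same thing to HeLa asters, and DRG1 drives assembly. Given that labs report different outcomes, I will check for faster plus ends myself by timing EB3 comets in induced and uninduced mitotic cells. To learn the GTPase's own role, I need its effect on purified tubulin and the knockdown's effect on spindle recovery from cold. I will name a direction when those two match.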